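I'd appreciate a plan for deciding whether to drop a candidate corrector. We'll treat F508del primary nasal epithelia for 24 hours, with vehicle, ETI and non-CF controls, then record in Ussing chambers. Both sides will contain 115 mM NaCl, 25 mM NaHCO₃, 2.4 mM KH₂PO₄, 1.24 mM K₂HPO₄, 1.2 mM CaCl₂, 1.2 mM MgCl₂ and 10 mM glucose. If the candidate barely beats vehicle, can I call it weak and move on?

The stimulated current of corrector-rescued F508del-CFTR depends on whether the recording buffer contains phosphate, whereas wild-type current does not detectably do so. That can make a corrector look poor when the bath is phosphate-free. Your recipe supplies about 3.6 mM phosphate and has sodium on the apical side, so you can read a weak response as usual.

I would run it this way.

1. Decide beforehand how much improvement over vehicle would justify further work. Use replicate inserts from each donor for candidate, vehicle and ETI, so that donor differences don't pass for drug effects.
2. Warm your solution to 37°C and gas it with 95% O₂ and 5% CO₂. Zero the electrodes and compensate for fluid resistance.
3. Mount the inserts, clamp the voltage to zero and let the baseline settle. Exclude leaky cultures by your normal resistance criterion.
4. Add 10 μM amiloride apically to suppress sodium channel current.
5. Stimulate with forskolin and your potentiator, using the same additions in every chamber, and wait for a plateau.
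6. Add CFTRinh-172 and measure the decrease. Use this as the main readout, since ETI raises baseline current and the forskolin step alone would miss that activity.
7. Compare candidate with vehicle within each donor. Then express each group as 100 × its inhibitor-sensitive current ÷ the non-CF value, giving the bath composition in the report.

Check that ETI produces clear rescue and that the non-CF cultures respond normally. Those controls show that the cells can be corrected and that the rig can detect it. You don't need an additional buffer comparison to interpret this experiment.

If the controls work and the candidate remains close to vehicle, record it as a weak corrector in this assay and move on to the next compound.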